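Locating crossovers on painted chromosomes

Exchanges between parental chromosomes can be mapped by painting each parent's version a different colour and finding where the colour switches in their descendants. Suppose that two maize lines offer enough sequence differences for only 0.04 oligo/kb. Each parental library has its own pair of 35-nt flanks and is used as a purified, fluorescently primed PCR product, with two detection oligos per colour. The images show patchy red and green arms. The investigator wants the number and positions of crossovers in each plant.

Each library here has two detection oligos, yet as a PCR product it has four sites to detect. Both strands bind chromosomal DNA, and the flanks on one are the reverse complements of those on the other. Leaving half of them bare dims an already sparse paint. A colour boundary within a faint stretch is then hard to place, and a short segment between two crossovers may be missed entirely.

The remedy is to give each library four secondaries. The dye ceiling per strand is one from the primer plus two for each occupied flank, so it climbs from three to five. Complementary secondaries can anneal in the tube, but when they are denatured with the probe, enough reach the flanks to brighten the paint.

First confirm that the genomic segments are about 42 nt long and differ between parents by at least three bases. Shorten each flank to 33 nt by dropping the two bases closest to that segment. Order these sequences and their reverse complements, labelled at both ends to match the library's primers. Two colours require eight secondaries altogether. Prepare each set of four as a 10 µM premix.

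Next, amplify each library with its labelled 20-nt primers and purify it on a column. The product can stay double-stranded. Combine about 1 µL of each probe and each premix with the usual formamide, SSC and dextran sulfate, keeping the total at 18–20 µL. Denature them together, hybridize once to the denatured slide overnight at 37°C, and wash routinely.

Validate the staining before counting, because experience across species is slight and dye ceilings are not measured gains. At constant exposure, four secondaries should outshine two, and two should outshine none. Inspect the sparsest arm, adjust amounts against background, and check cross-hybridization in an F1 hybrid. Finally, record each crossover as the interval between confidently assigned colours, leaving repetitive regions without oligos unscored.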